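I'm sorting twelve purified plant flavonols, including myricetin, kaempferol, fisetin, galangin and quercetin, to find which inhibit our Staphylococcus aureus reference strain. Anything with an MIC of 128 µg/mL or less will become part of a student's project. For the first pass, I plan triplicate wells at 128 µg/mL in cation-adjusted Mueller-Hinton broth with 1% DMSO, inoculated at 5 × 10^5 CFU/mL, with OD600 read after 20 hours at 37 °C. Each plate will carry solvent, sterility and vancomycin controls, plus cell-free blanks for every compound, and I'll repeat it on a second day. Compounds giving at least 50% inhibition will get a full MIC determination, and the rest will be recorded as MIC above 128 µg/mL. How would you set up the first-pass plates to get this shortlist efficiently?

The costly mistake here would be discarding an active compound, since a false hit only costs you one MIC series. With flavonols, testing only at 128 µg/mL risks that very mistake, for a reason suggested by a small amount of experimental data rather than by theory. Some inhibit S. aureus within a narrow window, with growth returning at just two to four times the MIC. Kaempferol, galangin and quercetin can all lose effect at higher doses, so a compound with an MIC of 32 could be filed as above 128. Others, such as myricetin, can kill at high doses without regrowth. The reversal is unexplained and findings vary between laboratories, so each compound needs its own check against your strain.

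I would therefore screen seven twofold steps from 8 to 512 µg/mL, holding DMSO at 1%. Twelve compounds fill 84 wells, leaving four each for solvent, sterility and vancomycin controls. Mirror the dilutions on a cell-free plate for blank subtraction, and keep your second-day repeat, which will help distinguish a real window from a pipetting slip.

Read every well at 20 hours and shortlist any compound giving at least 50% inhibition at any step. When you then determine its MIC, report the lowest concentration that reproducibly prevents growth, together with any higher ones that permit it.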